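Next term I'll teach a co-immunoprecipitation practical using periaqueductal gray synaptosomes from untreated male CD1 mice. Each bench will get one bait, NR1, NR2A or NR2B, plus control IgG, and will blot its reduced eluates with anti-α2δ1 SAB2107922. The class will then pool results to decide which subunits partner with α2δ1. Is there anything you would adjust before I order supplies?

Yes, give every bench Sigma C5105, which recognizes the α2 N terminus. SAB2107922 targets residues 527–576, and in this material it shows the NR2A-bound protein but little of that bound to NR1 or NR2B. Your students could work flawlessly, get good input bands and still wrongly conclude that only NR2A is a partner.

If the budget allows, add HPA008621 to confirm the much smaller δ1 chain. Have the class decide on partners by comparing each C5105 band, at about 150 kDa, with its IgG control.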